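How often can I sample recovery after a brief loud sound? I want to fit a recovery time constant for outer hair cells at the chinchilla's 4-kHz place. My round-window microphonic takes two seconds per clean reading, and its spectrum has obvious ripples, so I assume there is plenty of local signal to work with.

Ripples arise when a local component interferes with the dominant basal response, and even a weak component makes them. Currents at a tone's peak mostly cancel, so isolating them with a neighboring suppressor leaves a signal about 18 dB down. Instead, suppress at 4 kHz, which selects your place, and probe at 1.9 kHz. The complex probe-frequency difference, suppressor off minus on, should be about 8 dB down. Allow 13 times the averaging per condition, giving roughly one point a minute rather than one every eight. Evidence is limited, so time a baseline run first.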